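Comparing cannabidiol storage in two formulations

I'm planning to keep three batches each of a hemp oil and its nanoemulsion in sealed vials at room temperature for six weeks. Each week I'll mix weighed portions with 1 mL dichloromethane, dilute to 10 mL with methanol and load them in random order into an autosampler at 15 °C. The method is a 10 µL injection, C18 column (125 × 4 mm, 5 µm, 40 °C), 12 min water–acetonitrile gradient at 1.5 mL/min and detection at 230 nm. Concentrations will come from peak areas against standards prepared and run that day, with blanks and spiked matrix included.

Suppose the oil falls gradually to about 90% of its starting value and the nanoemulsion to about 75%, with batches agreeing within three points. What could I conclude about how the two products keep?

Small shifts in flow, temperature, injection volume or wavelength can alter peak areas, but standards run on the same day share those conditions, so the effect largely cancels. Any drift within a run is spread across both products by the random order and would typically amount to roughly a percent or two. That could not produce a gradual decline ending in a 15-point gap, with batches agreeing within three points.

You could conclude that cannabidiol keeps better in the oil. Over six weeks in sealed vials at room temperature, the nanoemulsion loses about 25% and the oil about 10%, so the nanoemulsion loses roughly two and a half times as much.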